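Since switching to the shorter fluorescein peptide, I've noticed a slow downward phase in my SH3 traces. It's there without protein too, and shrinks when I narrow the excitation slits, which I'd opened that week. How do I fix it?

This is almost certainly fluorescein photobleaching. It happens without protein, so it doesn't come from SH3 binding, and it shrinks when you reduce the light. The wider slits are a likelier cause than the shorter peptide.

1. Return the excitation slits to their old setting, or narrow them until peptide alone stays flat over your longest recording. On a stopped-flow, 1 to 2 nm bandpass is a reasonable start. A neutral density filter also works.

2. Recover the signal on the emission side, where collecting more light causes no bleaching. Widen the emission slits or use a 515 to 530 nm long-pass filter with excitation near 490 nm, then adjust the detector voltage and average five to ten traces.

3. Limit the exposure. Close the shutter between measurements and record for only about five to seven half-lives of the binding phase. If you're using stopped-flow, push fresh solution through before collecting, since whatever sat in the beam is already bleached.

4. Check that the buffer is around pH 7.5 to 8, if your experiment allows it. Fluorescein gets dimmer below about pH 7, which makes you need more light.

To confirm the fix, run peptide against buffer at the old and new slit widths, and compare the drift as a percentage of the starting signal, since narrower slits shrink everything in absolute terms. If a fractional loss persists, leave a sample with the shutter closed for the same time. A signal that still falls in the dark suggests peptide sticking to surfaces, so try 0.005 to 0.01% Tween 20 and low-binding tubes.

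Your existing traces are probably usable if binding is at least ten times faster than the drift. Correct them using a peptide-only trace at matching settings, or include a sloping baseline in the fit. Bound and free peptide can bleach at different rates, so repeat any runs where the two phases overlap.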